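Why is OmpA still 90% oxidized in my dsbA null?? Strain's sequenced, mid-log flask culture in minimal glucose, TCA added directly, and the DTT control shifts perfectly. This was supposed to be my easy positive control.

Most likely it's real, slow oxidation by oxygen and trace metals. OmpA is long-lived, so it can accumulate disulfides without DsbA in an aerated flask. Compare that flask with a culture in a completely filled, sealed screw-cap tube, adding TCA immediately on opening. Inoculate thinly so most OmpA is made after oxygen falls. Include wild type in both conditions, and omit any cystine or cysteine supplements. The sealed null should be much more reduced, while wild type stays oxidized.

Next is oxidation during workup, which residual DTT could mask in your control. Dissolve pellets directly in buffered SDS containing 15 mM AMS and 5 mM EDTA.

If neither helps, check for suppression with a soft agar motility test (the null should be nonmotile), and retransduce if it swims.

Your best fallback is a one-minute radiolabeled methionine pulse, chase and OmpA immunoprecipitation. Wild type oxidizes it almost immediately, while the null should lag clearly.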